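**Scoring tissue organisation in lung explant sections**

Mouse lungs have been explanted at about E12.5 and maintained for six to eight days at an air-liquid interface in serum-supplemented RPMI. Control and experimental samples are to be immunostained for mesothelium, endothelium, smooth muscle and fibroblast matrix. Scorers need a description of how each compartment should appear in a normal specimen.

The week in culture matters here. Afterwards, WT1, ALDH1A2 and KDR may no longer show their in vivo distributions, even in controls, whereas ACTA2, TAGLN, EMCN and POSTN generally do. Do not require a mesothelial outline on any surface or penalise its absence. Because the evidence is limited, confirm each marker in independent control explants of the same age, with uncultured E14.5 lung stained alongside. Describe normal appearance from those explants. If neither mesothelial marker proves dependable, record that compartment as not assessable and omit coverage measurements.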